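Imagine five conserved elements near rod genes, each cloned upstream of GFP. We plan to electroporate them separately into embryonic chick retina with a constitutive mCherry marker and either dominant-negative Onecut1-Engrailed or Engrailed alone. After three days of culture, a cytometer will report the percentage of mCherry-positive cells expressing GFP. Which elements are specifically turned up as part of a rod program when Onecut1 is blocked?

Start with what produces each percentage. Gating on mCherry restricts the count to electroporated cells. Dividing the mean percentage with the fusion by the mean with Engrailed alone then gives a fold change, F, which captures everything the fusion does to that reporter.

That includes effects with no particular connection to rods. The fusion raises several photoreceptor enhancers about 2- to 4-fold, and does the same to the bipolar-cell Chx10 enhancer. As a working model, write F = B × S, where B is a broad response and S is any extra response of the element. Showing that F exceeds 1 cannot show that S does.

An enhancerless plasmid cannot reveal B, because it is essentially silent under both effectors. You need active enhancers unrelated to rods, which leads to these steps.

1. Choose two or three references from different unrelated cell types, such as Chx10 and a ganglion-cell enhancer. Some reporters stay flat, so a single reference could miss the rise.
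2. Put them in the candidates' backbone and confirm countable signal at day three, since a denominator near zero makes F unstable.
3. Run them beside the five elements under both effectors, in replicate retinas, and calculate every F.
4. If all references stay flat, use the ordinary comparison. If they disagree, no single B is justified, so test whether important candidates also rise with an independent Onecut1 knockdown.
5. If they rise together, first try estimating B as their geometric mean and calculating S = F/B. Resample retinas to obtain a confidence interval that includes the references' uncertainty. Report F too, because B might be a true consequence of blocking Onecut1.

An interval wholly above 1 shows that an element rises more than the references, which supports specificity provided it shares their background. Take those elements forward, and withhold the rod-specific label from any that only keep pace.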